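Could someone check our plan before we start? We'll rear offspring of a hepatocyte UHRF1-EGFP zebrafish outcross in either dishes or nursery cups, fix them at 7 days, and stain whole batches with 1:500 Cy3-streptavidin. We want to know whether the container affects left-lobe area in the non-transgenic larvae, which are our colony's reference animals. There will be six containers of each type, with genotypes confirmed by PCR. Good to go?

Best answer: Your stain depends on a substance made available by the tissue, and some of your fish have disturbed tissue. Impaired cells can lose such signals and be mistaken for missing ones. Receptor probes, for example, can overlook dysfunctional T cells in tumours, probably because too little binding is possible. Likewise, expect your UHRF1 livers to have lost their biotin staining by day 7, which would exaggerate any size deficit against siblings.

But that bias needs the affected livers to enter the comparison. Yours is between two sets of non-transgenic larvae, whose livers still stain at that age. However dark the carriers become, they contribute no area to either mean.

Run it as written. Trace the non-transgenic left lobes by Cy3, leave out gut and yolk, and compare the container types.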